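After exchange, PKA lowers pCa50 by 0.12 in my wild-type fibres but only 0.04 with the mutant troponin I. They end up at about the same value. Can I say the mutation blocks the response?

Not from these data. If both groups finish at the same pCa50, the mutant started about 0.08 lower, so it may already be desensitized and have little room left to respond. That is different from blocking the response.

The mutation may partly mimic phosphorylation, or the mutant fibres may simply be more phosphorylated beforehand, since residual kinases in freshly skinned myocardium can probably act during exchange in ATP, even at 4 °C. Run Phos-tag gels or phospho-Ser23/24 blots on both groups before and after PKA. Equally low starting levels and equally high final levels favour an intrinsic effect. If either group starts substantially phosphorylated, repeat both with ATP-free exchange or lambda phosphatase. Apply the phosphatase after exchange and wash it out just before the baseline, since earlier treatment leaves time for rephosphorylation.

Measure replacement too, because remaining native troponin I, along with myosin-binding protein C phosphorylation, could supply the residual 0.04. If things remain ambiguous, compare Ser23/24 alanine and aspartate versions on both backgrounds, which takes the kinase out of the experiment.

Test the genotype by PKA interaction directly, accounting for fibres from the same heart. If it holds and the baseline difference is supported, you could write: "Fibres containing mutant troponin I had lower baseline calcium sensitivity and a smaller PKA-induced shift (0.04 versus 0.12), reaching a similar final pCa50."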